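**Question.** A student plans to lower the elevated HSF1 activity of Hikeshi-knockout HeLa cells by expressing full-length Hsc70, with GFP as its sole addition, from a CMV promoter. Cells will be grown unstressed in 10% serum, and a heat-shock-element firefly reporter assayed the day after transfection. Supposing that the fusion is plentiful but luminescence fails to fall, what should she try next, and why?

**Model answer.** The experiment requires a protein to enter an organelle, yet establishes only that it exists. Entry can fail independently of function, causing activity to be underestimated. For example, an NADPH sensor with a long linker responds normally in a tube but does not accumulate in chloroplasts, whereas a shorter version does. The reason is unknown, but the defect concerns delivery and leaves sensing intact.

Here the organelle is the nucleus, which holds most HSF1, and the knockout removes Hsc70's means of import. The student might therefore reject a genuine repressor. In this particular system, excess untargeted Hsc70 fails to compensate and even raises luminescence. It shares the cytoplasm with firefly luciferase, an unstable client, and stabilising that enzyme may determine the readout's direction, although this is unproven.

She should next give Hsc70 a classical nuclear localisation signal, so that importin-α/β carries it in. She should titrate and image it alongside untargeted and export-tagged controls, expecting suppression only from the nuclear form. To test the side effect, she should treat cells expressing constitutive luciferase with 25 μg/ml cycloheximide for two hours, comparing treated-to-untreated ratios with and without chaperone. A claim of repression requires lower HSPA1A and DNAJB1 transcripts as well as less light.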